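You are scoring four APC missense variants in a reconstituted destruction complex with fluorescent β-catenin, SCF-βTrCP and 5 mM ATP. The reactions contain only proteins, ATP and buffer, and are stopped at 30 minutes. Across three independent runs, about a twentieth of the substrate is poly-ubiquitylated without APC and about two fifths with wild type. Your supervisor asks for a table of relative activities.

**Question 1. How does the product arise, and when can it conceal differences between variants?**

AXIN1-bound kinases phosphorylate β-catenin, the ligase ubiquitylates it, and APC speeds the phosphorylation. When the kinases convert around half the substrate unaided, stimulation is capped near twofold and variants look alike. That situation calls for partial GSK3 inhibition in every tube, starting near 5 µM CHIR-99021.

**Question 2. Do these reactions need that adjustment?**

They do not. Only a twentieth of the substrate is converted without APC, so wild type already stimulates about eightfold, with a measurable baseline and most substrate remaining. Intermediate activities have room to show. An inhibitor could push the baseline below detection, so use the existing runs.

**Question 3. What goes in the table?**

In each lane's β-catenin channel, divide the signal above the di-ubiquitylated band by the total to obtain f. Calculate [f(variant) − f(no APC)]/[f(wild type) − f(no APC)] within each run, then list the mean and spread. Treat variants with overlapping values as one tier.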